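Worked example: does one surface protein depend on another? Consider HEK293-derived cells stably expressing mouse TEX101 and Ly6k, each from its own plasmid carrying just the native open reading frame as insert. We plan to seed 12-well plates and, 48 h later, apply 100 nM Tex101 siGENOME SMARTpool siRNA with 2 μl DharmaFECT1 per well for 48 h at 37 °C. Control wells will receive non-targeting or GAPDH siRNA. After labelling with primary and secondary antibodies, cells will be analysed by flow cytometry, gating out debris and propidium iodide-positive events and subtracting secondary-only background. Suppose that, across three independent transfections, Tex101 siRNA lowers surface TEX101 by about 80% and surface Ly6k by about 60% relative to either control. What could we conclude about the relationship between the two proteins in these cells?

Let's draw two routes from the siRNA to the fall in Ly6k. In one, the siRNA removes TEX101, and Ly6k needs TEX101 to reach or remain on the surface. In the other, the treatment lowers Ly6k independently. The 80% fall in surface TEX101 tells us that the pool works against our construct, so we need to weigh the second route.

Could the pool silence Ly6k directly? At 100 nM, off-target effects deserve a thought, and control siRNAs with different sequences would not reproduce them. However, seed-mediated repression acts mainly through 3′ untranslated regions, and our construct lacks the native one. We would need a chance match in the coding or vector-derived sequence strong enough to remove 60% of the protein. Sharing a protein fold does not imply the close nucleotide match needed for cleavage, and pooling dilutes each individual seed. That makes this explanation possible but unlikely.

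Could transfection simply make the cells sick or suppress expression from both plasmids? Our non-targeting control receives the same treatment, and the GAPDH control also engages the silencing machinery. Ly6k falls relative to both, with dead cells excluded and background subtracted. General stress is therefore a poor explanation for a loss this large. Because the proteins come from separate plasmids, we also aren't destroying one shared transcript.

We can reasonably conclude that TEX101 is needed to maintain normal surface levels of Ly6k in these cells. With Ly6k expressed outside its native regulatory context, the dependence probably acts on the protein, through folding, transport or stability. These measurements do not distinguish those mechanisms or establish direct binding or reciprocal dependence. Rescue with siRNA-resistant TEX101 would strengthen the conclusion, but the result already supports it.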